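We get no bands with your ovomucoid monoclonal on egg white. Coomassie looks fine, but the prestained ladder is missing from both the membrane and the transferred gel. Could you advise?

This points to a failed transfer, most likely with the stack or leads reversed. The prestained ladder does not depend on the antibody, so if it was visible after the run and is now on neither gel nor membrane, the proteins left the gel and were lost. The antibody has not yet had a fair test.

These are the causes to check, in order:

1. The transfer ran backwards. The membrane must sit between the gel and the positive electrode. From the negative side (usually black), assemble sponge, paper, gel, membrane, paper and sponge, then check the cassette orientation and leads.
2. The membrane did not bind protein. PVDF needs about 30 seconds in methanol, followed by equilibration in transfer buffer, and must stay wet. Nitrocellulose goes straight into buffer.
3. The proteins passed through. This is less likely, as the largest markers usually remain. Use a 0.2 µm membrane and Tris-glycine buffer with 20% methanol and no SDS, starting at 100 V for 60 minutes in a cooled tank.

If you still have the filter papers, look for ladder colour. Colour on the gel side indicates reversal, while colour behind the membrane indicates poor binding or overtransfer. Otherwise, transfer a ladder with one membrane on the negative side of the gel and two on the positive side, and see where it lands. If you never saw the ladder during the run, load 5 µL of a fresh aliquot and confirm it is visible before transferring.

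On the repeat, load about 1 to 5 µg of egg white protein and check the membrane with Ponceau S before blocking. Ovomucoid is heavily glycosylated, so expect a broad band around 28 to 40 kDa.

If transfer is good but the blot stays blank, spot 1 µL of egg white diluted 1:100 onto nitrocellulose and probe it. If the spot is positive, run egg white with and without DTT in well separated lanes, since the epitope may depend on disulfides or, less often, be detected only after reduction. If it is negative, check the secondary and substrate, then send us the antibody lot number and dilutions.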